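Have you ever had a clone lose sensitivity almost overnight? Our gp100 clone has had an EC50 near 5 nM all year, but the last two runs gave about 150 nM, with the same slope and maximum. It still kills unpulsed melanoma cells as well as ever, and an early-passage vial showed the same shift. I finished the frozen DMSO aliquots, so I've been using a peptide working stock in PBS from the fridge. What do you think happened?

My best bet is that the peptide in your PBS stock has lost potency. A parallel shift with the same maximum is what you'd see if only about a thirtieth of it were still active. Normal melanoma killing and the same shift in early-passage cells both suggest the clone is fine.

Dilute peptide in protein-free buffer can stick to the tube, and hydrophobic peptides can aggregate or precipitate in the cold. Degradation is also possible, including oxidation if yours contains methionine, as the modified gp100 209 peptide does. Fresh stock fixes all of these. The other candidate is a mistake when making the working stock, so check the dilution and whether you used native or anchor-modified peptide.

Dissolve fresh powder in anhydrous DMSO at 1 to 10 mM and titrate it beside the fridge stock, using the same cells and threefold steps from 3 µM to about 0.05 nM. If the fresh peptide gives around 5 nM, discard the PBS stock and repeat those two runs. If you have no powder, reorder now, since correcting for the lost potency won't be reliable.

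If both give 150 nM, try a new peptide lot, especially if they came from the same powder. Then thaw fresh presenting cells and check for changes in serum or pulsing conditions.

From here on, keep single-use DMSO aliquots at minus 80 °C and dilute on the day in low-binding tubes. Let the powder reach room temperature before opening so it doesn't collect moisture.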